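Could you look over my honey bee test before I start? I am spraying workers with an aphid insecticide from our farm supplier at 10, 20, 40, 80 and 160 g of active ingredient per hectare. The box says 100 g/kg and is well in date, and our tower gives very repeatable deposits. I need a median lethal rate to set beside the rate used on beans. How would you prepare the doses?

Have the box assayed first, using three representative portions, validated chromatography and a certified standard. Even fresh product can miss its label by a quarter or more, shifting your lethal rate however repeatable the tower is. A weak box would make the insecticide look safer.

Weigh your doses using the measured content, then analyse a sample of each stirred solution taken at loading. Measure deposit by promptly weighing sprayed discs before, during and after the run. Fit mortality against delivered g/ha, which is measured concentration (g/L) multiplied by measured deposit (L/ha).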